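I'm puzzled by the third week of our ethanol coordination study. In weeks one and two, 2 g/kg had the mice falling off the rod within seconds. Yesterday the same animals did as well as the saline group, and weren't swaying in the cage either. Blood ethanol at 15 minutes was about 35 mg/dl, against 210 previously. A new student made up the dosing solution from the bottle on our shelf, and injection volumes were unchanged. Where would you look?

Look at the dosing solution first. Blood ethanol was a sixth of its previous level, which suggests a dose of roughly 0.3 to 0.5 g/kg. Tolerance could improve performance, but would not lower a 15-minute level that far, and the sober behaviour argues against an assay error.

Ask the student to show you the actual bottle and talk through the calculation. My bet is that a working solution was diluted as though it were neat: 20% diluted again to one in five gives 4%, predicting about 40 mg/dl. An arithmetic or pipetting slip comes next. Using 70% stock, or confusing v/v with w/v, would lose only 20 to 30%. Misplaced injections would usually give scattered low values, so watch technique only if the solution proves correct.

Keep the leftovers and run both solution and shelf stock through your ethanol assay, diluted into range, beside a fresh preparation. For 20% v/v, bring 20 ml of undenatured absolute ethanol (21.1 ml of 95%) to 100 ml with saline, and give 12.7 ml/kg for 2 g/kg.

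Record yesterday as a dosing failure and repeat both groups after your usual washout, with blood levels, noting the extra practice session. Some real tolerance may show by then. Label stock and working bottles distinctly, and assay each new batch before dosing.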